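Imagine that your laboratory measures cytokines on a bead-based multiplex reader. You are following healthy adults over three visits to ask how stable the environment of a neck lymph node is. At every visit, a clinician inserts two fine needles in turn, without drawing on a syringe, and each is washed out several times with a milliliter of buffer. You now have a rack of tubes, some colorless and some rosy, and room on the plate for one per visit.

Choose the first wash of the second needle at every visit. The first needle may look purer, but it tends to recover protein poorly and unevenly, and with microliters diluted a hundredfold, that can masquerade as change over time. Pooling washes only dilutes things further. To learn whether blood explains your signal, fill an identical needle from a finger prick, wash it into one milliliter, and process and read it identically. This preference has little evidence behind it so far, so check both needles on your own reader for abundance and consistency.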